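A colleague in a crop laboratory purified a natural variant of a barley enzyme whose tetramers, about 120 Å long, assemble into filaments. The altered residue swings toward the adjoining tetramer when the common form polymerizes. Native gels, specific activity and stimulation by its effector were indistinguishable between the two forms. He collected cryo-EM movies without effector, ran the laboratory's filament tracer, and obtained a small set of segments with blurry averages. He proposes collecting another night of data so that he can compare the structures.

He should repick the movies he has before collecting more. They may contain abundant free tetramers that the tracer was never set up to recognize, in which case another night would mostly add more ignored particles.

His expectation of filaments rests on assays that cannot establish them. Unless this enzyme must polymerize to work, separate tetramers could account for both the activity and the stimulation. A native gel can expose an obvious shift to smaller species, but an unchanged pattern does not guarantee long assemblies under grid conditions. The movement of the altered residue is more informative.

First, he should overlay the free and assembled structures and confirm that movement. A residue that reorients on assembly counts as part of the interface, even away from the main contact.

Second, he should melt both forms in the same buffer, including a nonpolymerizing control if one exists. ΔTm is the variant's melting temperature minus that of the common form. A clearly negative value adds suspicion, although an unstable domain could also produce it. If heat releases autoinhibition in this enzyme, he can compare half-activation temperatures after preheating as well.

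Third, and most importantly, he should blob-pick at the tetramer's dimensions and extract with a box of 180–240 Å. A second, larger pick will catch pairs. Neither set should have helical symmetry imposed, and this work need not wait for the melts.

Fourth, he should examine the raw images and reference-free classes, retaining the tracer only if real filaments are visible. Before attributing their absence to the variant, he needs the common form frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help tell weak association from grid damage.

Fifth, he should test solubility with the effector and screen that condition separately, since it may assemble differently.

Support for this approach comes from preliminary imaging of a different enzyme. Interface changes sometimes leave filaments intact, so only his own images can establish the mixture.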